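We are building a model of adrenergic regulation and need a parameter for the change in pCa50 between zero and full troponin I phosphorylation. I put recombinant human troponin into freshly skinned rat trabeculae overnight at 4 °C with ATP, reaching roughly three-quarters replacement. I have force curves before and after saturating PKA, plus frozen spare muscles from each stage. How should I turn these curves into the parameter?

First establish whether your starting curve represents zero. Native troponin remains, and kinases in the muscle probably phosphorylate the human protein during the cold incubation. You could be starting almost halfway to saturation, so subtracting the curves could underestimate the parameter.

That explanation rests on limited evidence, so run your spares on Phos-tag Westerns. Calculate mol Pi/mol from the bands as (1P + 2 × 2P)/(0P + 1P + 2P). Include standards for both species, because human 1P overlaps rat 0P.

Unless the pre-PKA value is below 0.1, collect new curves with dephosphorylation as the final preparation step. Wash each exchanged, mounted muscle three times in ATP-free rigor buffer, then three times in EGTA-free rigor buffer with 1 mM MnCl₂. Add lambda phosphatase to 3,000 units/mL and leave it for one hour at room temperature. Follow with three ten-minute relaxing washes, set sarcomere length and promptly measure before and after PKA.

Fit the paired differences. Both enzymes also act on myosin-binding protein C, so treat the parameter as a combined myofilament response.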